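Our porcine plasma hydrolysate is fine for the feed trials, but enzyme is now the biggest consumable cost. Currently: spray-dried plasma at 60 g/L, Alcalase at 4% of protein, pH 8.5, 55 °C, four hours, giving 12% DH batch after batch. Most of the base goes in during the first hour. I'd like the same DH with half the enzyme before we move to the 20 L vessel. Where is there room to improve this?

Try heating the plasma before adding enzyme. Spray drying leaves much of the albumin folded and some protease inhibitors active, so denaturation is a good first step towards halving the dose.

1. Preheat at pH 8.5 to 80 °C for 15 minutes with stirring, then cool to 55 °C and readjust the pH. Try 100 mL first, because 60 g/L can gel. If it does, use 70 °C or heat at 40 g/L.

2. Desalt. Small solutes, probably salts, can hold back Alcalase in citrated bovine plasma, even when diluted, and may do so in yours. Dialyse a portion cold against distilled water (14 kDa cutoff) to low, steady conductivity, then remeasure protein before dosing. If it helps, weigh diafiltration costs against the enzyme saved.

3. Run longer. Half the enzyme needs roughly twice the time, provided it stays active. Allow eight hours and check microbial counts.

4. Try 60 °C for speed, or pH 8.0 if the enzyme fades during long runs. Recalculate the pH-stat dissociation factor for either change.

Compare heated and unheated plasma, each with and without dialysis, at 2% enzyme against your current recipe, following the 2% runs for eight hours. Early base uptake is normal, since the easy bonds go first and peptides inhibit the enzyme. If a run stalls, add fresh enzyme to a portion. A strong restart suggests lost activity, while little response suggests few accessible bonds remain.

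If 2% falls short, try 3% with preheating and get a quote for bulk feed-grade subtilisin, comparing cost per unit of activity. Check the peptide size profile before scaling up, because the same DH after pretreatment can give a different product.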